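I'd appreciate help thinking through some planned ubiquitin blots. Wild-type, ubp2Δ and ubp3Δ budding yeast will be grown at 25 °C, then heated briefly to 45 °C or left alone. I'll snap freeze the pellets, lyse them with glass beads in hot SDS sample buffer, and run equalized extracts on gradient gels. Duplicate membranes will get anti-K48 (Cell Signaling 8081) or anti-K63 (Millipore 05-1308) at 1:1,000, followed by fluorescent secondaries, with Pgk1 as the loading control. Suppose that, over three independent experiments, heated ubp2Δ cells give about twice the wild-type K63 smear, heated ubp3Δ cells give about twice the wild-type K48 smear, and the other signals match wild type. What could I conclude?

Ubiquitin chains can be trimmed after lysis, which could create differences between strains lacking different deubiquitinases. Snap freezing and hot SDS leave little time for this, however, and the matching unheated samples argue against a general extraction artefact. Hot SDS should also recover most heat-aggregated conjugates.

Antibody cross-reactivity or unequal loading would have to explain opposite linkage preferences in the two mutants. Either would tend to raise both signals together, so the reciprocal pattern, with Pgk1 normalization and fluorescent detection, makes these explanations unlikely. Each antibody is compared with itself across strains, so differing affinities do not matter.

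The supported conclusion is that, after heat shock, Ubp2 limits accumulation of K63-linked conjugates and Ubp3 limits accumulation of K48-linked conjugates, with each deletion roughly doubling the corresponding signal and neither having a detectable effect at 25 °C. This fits distinct roles in heat-induced ubiquitin turnover. The blots measure chain abundance, so they do not by themselves show direct cleavage or intrinsic linkage specificity, or distinguish longer chains from more modified proteins. Catalytically inactive alleles and assays with purified enzymes would address that mechanism.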